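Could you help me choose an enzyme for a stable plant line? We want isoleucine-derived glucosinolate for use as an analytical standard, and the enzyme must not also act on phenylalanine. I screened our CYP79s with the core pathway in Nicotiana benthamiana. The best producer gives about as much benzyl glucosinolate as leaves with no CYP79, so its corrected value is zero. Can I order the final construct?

Host benzyl background can vanish when an active CYP79 is expressed, so your favorite could be making all the benzyl you subtracted. Hold the order. Rerun it beside no-CYP79 leaves and a comparably active enzyme that does not use phenylalanine, matching downstream genes and strain doses. Report all three unsubtracted. Evidence for suppression is limited, and this tests it in your plants. If benzyl disappears with the unrelated enzyme but persists with yours, suspect side activity and assay microsomal oxime formation from phenylalanine alone. Profiles depend on downstream partners, so try both core pathways before committing.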